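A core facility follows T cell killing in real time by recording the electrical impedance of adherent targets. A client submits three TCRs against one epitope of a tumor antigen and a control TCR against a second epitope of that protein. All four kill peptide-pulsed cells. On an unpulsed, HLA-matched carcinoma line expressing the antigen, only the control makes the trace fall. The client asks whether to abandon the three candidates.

A cell that makes a protein can display enough of one epitope to trigger killing and too little of another, whichever instrument records the outcome.

**1. What do the controls establish?**

Pulsing shows that the candidates work when processing is bypassed. The control TCR shows that its own epitope is presented. Neither shows that this carcinoma presents enough of the candidates' epitope, so abandoning them could waste three useful receptors.

**2. What belongs on the next plate?**

Vary both antigen level and cell background. Add a high-expressing version of the carcinoma and an unrelated adherent line carrying the restricting HLA and full-length, epitope-matched antigen. Include antigen-negative counterparts. Titrate TCR-positive effectors from 1:1 to 1:50, and measure IFN-γ alongside impedance. Rescue by extra antigen points to quantity, whereas a difference between backgrounds at similar antigen and HLA levels points to the cells.

**3. When does an unchanged trace justify rejection?**

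It does so when the candidate shows no response on a target that another TCR against the same epitope recognizes antigen-specifically. Until then, report the candidate as unresolved.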